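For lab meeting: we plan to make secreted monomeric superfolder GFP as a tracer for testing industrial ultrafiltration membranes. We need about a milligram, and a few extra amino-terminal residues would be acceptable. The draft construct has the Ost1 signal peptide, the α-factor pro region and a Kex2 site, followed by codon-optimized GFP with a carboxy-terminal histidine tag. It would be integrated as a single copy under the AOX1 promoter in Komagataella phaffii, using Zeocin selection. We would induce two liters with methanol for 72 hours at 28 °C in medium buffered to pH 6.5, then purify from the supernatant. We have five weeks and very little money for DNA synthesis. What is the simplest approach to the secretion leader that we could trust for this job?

The required yield is modest. One milligram from two liters is 1/2 = 0.5 mg/L, or 0.5/0.5 = 1 mg/L if half is lost in purification. The leader therefore only has to work reasonably well.

The main way GFP secretion could fail is premature folding. The ordinary α-factor signal directs import after translation, allowing a fast-folding protein to fold in the cytosol and stall at the translocon. The Ost1 signal directs import during translation, so the draft already addresses this.

The pro region could promote aggregation in the endoplasmic reticulum, but that chiefly concerns oligomeric cargo or heavy expression, and this is a monomer from a single copy. Superfolder GFP also resists the stray disulfide bonding that traps other variants. Removing the pro region would simplify processing, but would sacrifice a signal for efficient export, although reports of that benefit behind Ost1 are mixed.

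The medium could damage the product, but pH 6.5 preserves most fluorescence and limits acid proteases, and the folded barrel is very resistant. Some tag clipping is affordable at this scale, and routine adjustment of the supernatant to about pH 8 allows nickel binding.

The remaining question is whether the purified fluorescent material would be the size that the membrane test assumes. A Kex2 site placed close against a folded domain may be cut incompletely. GFP still carrying the glycosylated pro region would fluoresce and bind nickel just like the mature protein, yet be retained more readily by a membrane. A short acidic spacer after the site favors cleavage. Incomplete trimming of that spacer would leave only a few residues, which is acceptable here.

The best plan is to keep the Ost1 signal and α-factor pro region and order one construct, with no leader comparison. Include the native α-factor spacer after the Kex2 site if it is not already there, and confirm by SDS-PAGE that the purified tracer runs near 28 kDa without a slower band or smear. Several milligrams or more is a reasonable expectation, and confidence in reaching one milligram is high, roughly nine in ten.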